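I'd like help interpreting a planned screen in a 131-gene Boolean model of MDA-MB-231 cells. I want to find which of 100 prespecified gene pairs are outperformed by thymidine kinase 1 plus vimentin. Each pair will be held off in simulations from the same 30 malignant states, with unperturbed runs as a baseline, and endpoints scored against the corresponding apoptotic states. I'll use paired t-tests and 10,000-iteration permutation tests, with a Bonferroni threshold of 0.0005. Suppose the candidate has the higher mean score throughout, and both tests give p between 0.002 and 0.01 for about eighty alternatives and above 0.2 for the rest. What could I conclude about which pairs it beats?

Bonferroni limits the chance of even one false positive across all 100 comparisons, which is why it demands p below 0.0005. Your smallest p is 0.002, so no comparison passes. Holm's procedure starts at the same threshold and also rejects nothing.

Here the choice of correction changes the result considerably. Benjamini–Hochberg controls the expected proportion of false discoveries, and at 5% its threshold for the eightieth ranked p-value is 80/100 × 0.05 = 0.04. All eighty or so would pass comfortably. Sharing a candidate and starting states makes the comparisons positively correlated, which that procedure generally tolerates.

Under your planned criterion, you cannot declare that thymidine kinase 1 plus vimentin beats any particular pair, but that does not imply equivalence. Under false discovery control, it outperforms about eighty within this model, with the rest unresolved. If a screening shortlist is your aim, specify that approach now. If you need Bonferroni's stronger guarantee, simulate more independent starting states. Report the paired effect sizes, and label any later switch of correction as exploratory.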